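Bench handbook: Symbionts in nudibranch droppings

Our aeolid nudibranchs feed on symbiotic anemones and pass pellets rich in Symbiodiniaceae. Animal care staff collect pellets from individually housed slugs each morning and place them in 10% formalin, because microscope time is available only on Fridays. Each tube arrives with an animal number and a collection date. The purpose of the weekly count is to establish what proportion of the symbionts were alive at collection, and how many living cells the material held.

Symbiodiniaceae reportedly retain their response to brief trypan blue staining after fixation in 10% formalin. Cells fixed while living resist the dye, and cells already dead admit it. We therefore score preserved pellets by color, since judging by structure would pass intact dead cells as living.

1. Prepare fixed controls from healthy anemone symbionts, heat-killed symbionts and known mixtures, matching sample storage and processing. Published support is slight, so confirm that they give brown cells, blue cells and the expected ratios. Adjust staining and homogenization as needed. Report intactness alone only when separation fails.
2. Log pellet and fixative volumes, because densities must refer to the original material.
3. Homogenize for about five seconds to free clumped cells. Use the hood to contain formalin vapor.
4. Pour through 120 µm and then 20 µm nylon mesh to remove debris. The symbionts are in the filtrate.
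5. Add 20 µL of 0.4% trypan blue to 30 µL of filtrate, giving 0.16%. Time five minutes, so that exposure is comparable between tubes.
6. Make eight hemocytometer counts in brightfield with the 20× objective to reduce counting noise. Accept round cells of about 6–12 µm with organelles and a distinct pyrenoid or accumulation body. Inspect at higher power to exclude lookalikes.
7. Enter golden-brown cells as alive at fixation and blue cells as dead. Report brown/(brown + blue). Multiply the chamber's brown concentration by the full fixative and stain dilution to obtain live density.
8. Summarize by slug, since repeat counts are not independent. Cell-free samples have no fraction, but omitting their zeros would inflate mean density.

These figures exclude completely digested cells and so cannot give survival through the slug. Growth must be tested on unfixed pellets. Do not assume that the stain works for other algae, other fixatives or long-archived tubes.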